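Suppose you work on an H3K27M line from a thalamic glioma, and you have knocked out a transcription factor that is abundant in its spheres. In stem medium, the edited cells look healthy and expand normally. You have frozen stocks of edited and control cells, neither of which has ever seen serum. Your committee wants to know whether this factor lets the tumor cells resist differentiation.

Most of you would add serum, wait a week or two, and compare. You would see two flat, dying cultures and might dismiss the gene. Yet the revealing event comes after that death, when controls may produce floating spheres again and knockouts may produce none. So give the experiment four to five weeks at the very least.

Resistant cells are rare, which makes small wells a gamble. Put a million dissociated cells into each T25, using DMEM/F-12 plus 10% FBS and omitting B27 and growth factors. Leave them unpassaged. A sensible feeding routine is half the medium twice a week, with floating cells put back. Photograph weekly, then count spheres in ten random fields. Multiply the mean by flask area over field area, and do three independent experiments.

When you harvest at week ten, use two tubes, one for spheres and one for attached cells. Why? Attached controls can shut the factor down, so mixing them in blurs your comparison.

Finally, support comes from few lines. Test your controls first, because some lines never come back.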